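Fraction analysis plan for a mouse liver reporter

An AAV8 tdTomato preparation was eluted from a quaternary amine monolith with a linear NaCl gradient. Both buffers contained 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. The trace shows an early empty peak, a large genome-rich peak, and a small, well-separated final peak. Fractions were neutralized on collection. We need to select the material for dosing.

We will pool the large peak using its ordinary boundaries. Hidden heterogeneity would be a concern had the gradient lacked magnesium, because full AAV8 capsids with exposed VP1 N-termini, which may transduce less well, then largely coelute with the product. This run already included 10 mM MgCl₂, and the later material is visibly separate. The trace can therefore be taken at face value, with no further buffer development. The flanking peaks will be left out, and the pool will proceed to routine genome titration, endotoxin testing, and potency measurement.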